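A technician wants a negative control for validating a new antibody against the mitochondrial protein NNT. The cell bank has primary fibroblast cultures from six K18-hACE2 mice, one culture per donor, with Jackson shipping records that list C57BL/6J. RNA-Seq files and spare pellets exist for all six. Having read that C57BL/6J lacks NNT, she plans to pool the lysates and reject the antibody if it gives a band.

**1. Would a band show that the antibody is nonspecific?**

It would not. K18-hACE2 originated on C57BL/6J × SJL/J, and even Jackson-sourced animals may carry intact Nnt. Any or all of these cultures could contribute real NNT to the pool. She must genotype each one first.

**2. How can she do that with the material in hand?**

She can test each pellet by PCR that distinguishes both alleles. Alternatively, she can count raw read pairs with exact 31-base matches to retained exon 2 and deleted exon 9, after verifying that target's position. Whole-gene counts fail because the deleted allele is also transcribed. Good support for both exons identifies a carrier, which should make full-length protein.

**3. When does a culture qualify as a negative control?**

It must be homozygous for the deletion. In RNA-Seq, that means ample exon 2 and no exon 9. Half its exon 2 count, multiplied by the exon 9 to exon 2 ratio of similarly prepared carriers, should comfortably exceed five. Anything less certain needs PCR.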